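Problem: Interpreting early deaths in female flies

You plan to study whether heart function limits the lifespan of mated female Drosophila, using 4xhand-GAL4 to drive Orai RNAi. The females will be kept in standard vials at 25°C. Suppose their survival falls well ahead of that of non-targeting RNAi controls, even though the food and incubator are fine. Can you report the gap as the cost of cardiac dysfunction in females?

Possible cause: In males kept this way, Orai knockdown with 4xhand-GAL4 leaves many flies with blistered or torn wings, and carrying them causes much of the early death. Clipping removes more than half of the male deficit. The effect on female survival is unsettled, so check it before blaming the heart.

Check: Examine newly eclosed females, and expect to find damaged wings. If they are normal, clipping is probably unnecessary. If they are damaged, set up winged and wingless cohorts of both knockdown and control flies, clipping on the day of eclosion. Use 20–30 flies per group, up to ten per vial, and three independent curves. Score deaths and supply fresh food every three days. Measure each deficit against controls with the same driver and wing treatment.

Action: A gap that narrows after clipping means the intact comparison includes wing-dependent deaths. In that case, report the wingless deficit. Run the same female assay with tinC-GAL4, which spares the wings, and make the cardiac claim only if that driver also shortens life.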